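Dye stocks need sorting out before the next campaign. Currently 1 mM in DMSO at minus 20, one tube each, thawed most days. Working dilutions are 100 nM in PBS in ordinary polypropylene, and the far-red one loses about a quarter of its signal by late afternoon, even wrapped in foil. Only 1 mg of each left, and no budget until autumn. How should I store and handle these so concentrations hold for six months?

Split the stocks into single-use aliquots and change how you make the dilutions. The afternoon loss is most likely dye sticking to the polypropylene, which is common for hydrophobic far-red dyes at 100 nM in plain PBS.

Let each stock reach room temperature before opening, since cold DMSO collects water, then mix and dispense 2 to 5 µL portions into small screw-cap tubes. Store them dark at minus 20 in a sealed box with desiccant, or at minus 80 if there is room. Keep any remaining powder dry. Just 2 µL makes 20 mL at 100 nM, and 1 mg gives roughly 1 to 2 mL of stock, so you have plenty. Ordinary dyes should last six months this way, but reactive forms such as NHS esters are safer stored as dried aliquots.

Each day, make a 10 µM intermediate in DMSO and dilute it 100-fold just before use into PBS with 0.01 to 0.05% Tween 20, using low-binding tubes if you can borrow some. Use a 100 µM intermediate if 1% DMSO is too much. BSA at 0.1 mg/mL is an alternative, although binding can alter brightness and lifetime. If your samples tolerate neither additive, as with liposome binding studies, dilute immediately before each measurement.

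To confirm the cause, leave dilutions with and without Tween for a day, comparing each with its own morning reading. Then empty the plain tube and rinse it with a little ethanol, where fluorescence reveals dye from the walls. If little comes off but adding Tween to the aged solution restores the signal, it was aggregation. If neither recovers it, suspect oxidation, and use fresh buffer and tightly capped tubes.

Before aliquoting, measure each stock's absorbance at about 200-fold dilution in the solvent specified for its extinction coefficient, as daily thawing may already have changed it. Label the tubes with that measured concentration and recheck one monthly, correcting for any drift beyond about 5%.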